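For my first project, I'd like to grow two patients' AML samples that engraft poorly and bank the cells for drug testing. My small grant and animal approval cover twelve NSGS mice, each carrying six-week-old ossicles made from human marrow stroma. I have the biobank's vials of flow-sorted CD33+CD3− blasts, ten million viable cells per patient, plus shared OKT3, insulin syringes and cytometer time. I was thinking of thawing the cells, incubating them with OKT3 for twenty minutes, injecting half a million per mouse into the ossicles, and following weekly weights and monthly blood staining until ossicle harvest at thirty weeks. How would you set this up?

Your design suits poorly engrafting AML, since the ossicles supply a human niche, NSGS mice supply human myeloid cytokines, and direct injection bypasses homing. Six mice per patient need only three million cells, which leaves room for substantial thawing losses.

The usual threat in a long experiment is donor T cells expanding and causing graft-versus-host disease, which is what OKT3 is meant to prevent. Your vials were already sorted as CD33-positive and CD3-negative, so there should be very little for it to bind. No sort is perfect, but I would expect this risk to be small, and further depletion would only lose blasts. The twenty-minute incubation is probably redundant, though it costs little and offers some cover against stray T cells over thirty weeks.

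Sorting might have excluded CD33-negative leukemia-initiating cells, but these cells often express CD33, and you cannot undo the sort anyway. Normal progenitors could also engraft and mimic leukemia, although they are unlikely to dominate a blast preparation. Blood staining may stay negative while disease grows locally, so it cannot establish failure, but your ossicle harvest already covers that. Thirty weeks is reasonable for slow samples, with weekly weights and your approved humane endpoints determining any earlier harvest. The main uncertainty is whether these particular samples expand enough for drug testing, and splitting twelve mice among extra conditions would weaken that attempt.

I would go ahead as you propose. Thaw gently, incubate with OKT3, and inject half a million viable cells per mouse into the ossicles, using six mice per patient. Follow weights and monthly blood staining, carry healthy blood-negative animals through to thirty weeks, and bank the recovered human blasts by patient and mouse.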